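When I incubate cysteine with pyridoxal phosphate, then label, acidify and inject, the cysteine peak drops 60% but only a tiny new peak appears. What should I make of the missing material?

Most of the missing cysteine is probably in HPPTCA, the thiazolidine it forms with pyridoxal phosphate (PLP). The ring ties up the sulfur, so a brief thiol labelling largely misses it, and the unlabelled adduct may elute near the void or respond weakly at your wavelength. A tiny peak can therefore accompany substantial conversion.

I would check three things, in this order:

- You may be injecting too soon. With CMQT, the adduct labels over about five hours after acidification, probably as acid opens the ring. Other labels need their own time course. Keep one acidified sample at room temperature, without neutralising or removing excess label, and inject it hourly and again the next day. If the new peak grows, hold samples and standards until its plateau. If cysteine returns, the adduct is reverting.
- Some cysteine may have oxidised to cystine. Incubate a control without PLP, and label both mixtures with and without about 5 mM TCEP. If reduction restores the peak, use degassed buffer with 1 mM EDTA.
- PLP may have acidified the mixture enough to slow labelling of free cysteine. Check the pH and neutralise the stock if needed.

For quick independent evidence, scan the mixture before labelling against PLP alone. Loss of absorbance near 388 nm with a gain near 330 nm supports thiazolidine formation. Protect both from light, since PLP photodegrades.

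If the balance still won't close, run LC-MS on the unlabelled mixture. Quantify the new peak against an adduct standard, because cysteine's response factor may not apply.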